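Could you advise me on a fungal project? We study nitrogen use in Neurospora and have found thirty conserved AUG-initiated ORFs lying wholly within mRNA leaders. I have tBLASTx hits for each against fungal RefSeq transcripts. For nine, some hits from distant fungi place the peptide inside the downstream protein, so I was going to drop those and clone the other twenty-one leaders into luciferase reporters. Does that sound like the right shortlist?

Hold on to those nine for now. A gene with a working regulatory uORF can also produce splice variants that join it to the main protein. In plants, such records can make up around a quarter of a regulator's homologs and span distant groups, so your rule could remove good candidates.

1. Keep transcripts that match the uORF and also match the main ORF, at E below 0.1, in frame within their largest ORF.
2. Call a transcript fused when its uORF match lies within that largest ORF, in any frame.
3. Divide the fused count by the total, provided you have at least ten transcripts.
4. Before judging candidates, score known fungal regulators, such as the arginine attenuator peptide, against the same release. This matters most, because the plant cutoff of 0.3 may not transfer. Choose one that keeps your controls.
5. Set aside candidates at or above it. Clone those just beneath it, labelled as ambiguous.

The filter has no measured error rates, and protein fragments can slip through, so evidence of regulation must come from your reporters.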